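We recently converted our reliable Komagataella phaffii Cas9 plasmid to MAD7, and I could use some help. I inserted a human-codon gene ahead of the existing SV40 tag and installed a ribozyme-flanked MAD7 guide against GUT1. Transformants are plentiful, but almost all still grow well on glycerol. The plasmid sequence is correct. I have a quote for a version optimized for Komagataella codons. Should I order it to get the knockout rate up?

Ordering now would treat this as a translation problem and could leave you with fewer transformants and no edits. Suspect the SV40 nuclear localization signal first. Although adequate for Cas9, it can leave MAD7 more than ten times less effective in this yeast.

1. Keep your gene and replace SV40 with a single signal from K. phaffii Set7, just before the stop codon. Do not assume that extra copies or a stronger promoter will help.
2. Run it beside the original. If possible, build both versions with other human-codon genes, because coding sequences can differ severalfold and interact with the signal.
3. Use the developer's E. coli guide scaffold between the ribozymes. Try at least two 21-nucleotide spacers beside motifs starting with three thymines, matching guides across constructs.
4. Patch 40–70 random transformants per construct onto glycerol. Note total yields, as scarce colonies may indicate toxicity.
5. Sequence candidates to confirm frameshifts.

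Set7's advantage is not established across guides, loci or promoters, so test your winner on other genes. Keep Cas9 for routine knockouts if licensing and target sites permit.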